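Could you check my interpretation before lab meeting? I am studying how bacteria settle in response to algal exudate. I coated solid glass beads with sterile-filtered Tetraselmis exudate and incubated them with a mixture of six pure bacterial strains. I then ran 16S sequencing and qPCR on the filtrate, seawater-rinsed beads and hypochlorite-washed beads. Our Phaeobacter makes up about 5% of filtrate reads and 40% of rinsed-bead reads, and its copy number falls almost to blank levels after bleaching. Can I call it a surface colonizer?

Yes, you can. Loss after bleaching becomes ambiguous when the washed particles are host cells that could contain bacteria. In that setting an internal symbiont can also decline, possibly because the treatment damages its DNA inside the host or removes an abundant extracellular stage, and its location has to await imaging.

Your particles are solid glass, and the alga contributed only sterile exudate. There is no host interior to occupy, so bacteria retained through the rinse are on the beads or their coating.

I would proceed in the ordinary way.

1. Present the enrichment on rinsed beads relative to filtrate as your evidence of attachment, showing each replicate.
2. Report the qPCR decline as removal or destruction of surface material.
3. Show the extraction blanks beside the bleached samples, because read percentages mean little when hardly any template remains.
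4. Compare with uncoated beads if you also want to claim that exudate encourages settlement.

You do not need microscopy to exclude an internal population before using the words "surface colonizer."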